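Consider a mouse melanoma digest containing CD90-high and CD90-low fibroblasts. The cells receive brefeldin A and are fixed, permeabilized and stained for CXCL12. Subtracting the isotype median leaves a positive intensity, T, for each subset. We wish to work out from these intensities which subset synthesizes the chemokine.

Antibody reaches newly made protein (P), endocytosed protein (E) and surface-bound protein (S), so T = P + E + S. All three bind specifically and survive isotype subtraction. Brefeldin A increases P without eliminating S. Thus T can be large even when P is zero.

Staining a matched aliquot cold and intact, before fixation and permeabilization, gives S after its own background subtraction. Hence T − S ≈ P + E, approximately because fixation alters staining. Since E remains, assigning production also requires Cxcl12 transcript measurements in each subset.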